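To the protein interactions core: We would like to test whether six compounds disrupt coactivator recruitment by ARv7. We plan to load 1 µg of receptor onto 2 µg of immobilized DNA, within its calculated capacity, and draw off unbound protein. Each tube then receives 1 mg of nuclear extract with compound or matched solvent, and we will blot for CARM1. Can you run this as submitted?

Thank you for the details. We would first question the assumption that a generous input gives a strong baseline. Driving a step harder can also drive whatever competes with it. Analysts measuring fluorine in a furnace find that overheating lowers the signal when calcium is present, probably because the heat frees calcium to take fluorine from the molecule they detect.

In your assay the drive comes from ARv7, and the signal is CARM1 left on the beads. Too much receptor could leave your solvent control so faint that a real inhibitor has little measurable effect and gets discarded. Sequestration by released receptor is one possible explanation, alongside crowding and aggregation.

We recommend setting the input before testing compounds. Raising ARv7 can decrease coactivator recovery, and neither staying within DNA capacity nor drawing off unbound protein rules that out. We would run the full procedure, solvent included, with no receptor and with a twofold series from 0.06 to 4 µg. We would adopt the lowest input giving near-maximal capture of a known coactivator, extending the series if the best lies at an end. A counterscreen with full-length receptor would need its own series, as its optimum can differ several-fold.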